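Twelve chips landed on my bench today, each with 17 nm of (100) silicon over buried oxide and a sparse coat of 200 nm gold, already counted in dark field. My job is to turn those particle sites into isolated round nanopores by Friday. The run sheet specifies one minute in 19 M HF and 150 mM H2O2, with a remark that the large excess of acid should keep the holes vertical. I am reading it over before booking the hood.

What catches my eye is 150 mM peroxide paired with only 17 nm of silicon. The remark about excess acid comes from bulk etching, where there is always more silicon below. Here the oxide is in the way, and plentiful oxidant seems to keep gold cutting horizontally. I would expect hairline slits, some micrometers long, because self-limitation would control only their width.

So I am rewriting the sheet for 20 mM peroxide at the same HF strength: 160 parts water, 320 parts 49% HF and one part 30% H2O2 by volume, made just before use. Stopping at 40 or 80 mM would not be dependable. I will mask exposed backside oxide, keep the one-minute etch and use 15 µL per chip, with every HF precaution, as a little on skin can kill.

This concentration is thinly established and my doping may differ, so eleven chips will wait. On the first, I want broad SEM views free of slits and round undercuts around 200–300 nm across. A stray surface track is acceptable. Actual slits mean trying 10 mM next.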